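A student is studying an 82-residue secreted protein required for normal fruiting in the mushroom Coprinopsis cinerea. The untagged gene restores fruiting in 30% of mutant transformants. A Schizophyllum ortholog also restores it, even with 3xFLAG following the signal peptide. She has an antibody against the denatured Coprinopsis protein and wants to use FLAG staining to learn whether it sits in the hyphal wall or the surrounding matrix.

She should test several native fusions for rescue while keeping the tagged Schizophyllum strain as a fallback.

**1. Why is copying the successful design insufficient?**

Interchangeable proteins may differ in surface charge, processing or how their ends pack. The same insertion can thus leave one active and abolish the other's function, even when both reach the proper compartment.

**2. What should her first experiment contain?**

It should compare the copied design, a shorter tag and a different position with wild type, mutant and untagged complement. Screening ln(0.05)/ln(1 − 0.3) transformants, rounded up to nine per construct, gives a 95% chance of seeing rescue if activity is unchanged. She should count fruiting bodies and check protein size and secretion.

**3. What if every native fusion is secreted intact but none rescues?**

More transformants will not repair those proteins. She should image the functional Schizophyllum fusion and report it as a surrogate. She should then probe wild-type wall, matrix and intracellular fractions on a western blot, with markers for each and a control for hyphal rupture.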